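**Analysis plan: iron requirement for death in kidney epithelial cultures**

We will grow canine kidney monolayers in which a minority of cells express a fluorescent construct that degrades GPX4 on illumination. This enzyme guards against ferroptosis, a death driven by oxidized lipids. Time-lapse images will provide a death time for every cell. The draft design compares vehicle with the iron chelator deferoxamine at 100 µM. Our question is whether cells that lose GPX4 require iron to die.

The conventional analysis would read a failed deferoxamine rescue as iron independence, and that inference is unsafe. In HeLa cells undergoing light-driven GPX4 degradation, 100 µM deferoxamine reduces neighbor death but does not protect the triggered cells, although 100 µM 2,2′-bipyridyl, a membrane-permeable chelator, protects both. The same behavior in kidney cells would give us the wrong answer. Outcomes also vary by laboratory, so we will make the comparison ourselves.

1. One plate will hold vehicle and each chelator at 100 µM, both illuminated and dark. Bipyridyl will be diluted 1:1000 from 100 mM in the solvent DMSO, and every well will contain 0.1% DMSO.
2. We will initially try dosing 30–60 minutes before illumination, leaving the compounds in throughout.
3. Cells will be classified as expressing or neighboring before exposure, because the fluorescent tag is lost with the enzyme.
4. For each class separately, we will plot percent death against time and compare areas under the curves. A pooled curve could disguise reduced spread as a modest benefit to all cells.
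5. Toxicity in dark wells will prompt a lower dose or shorter exposure.
6. If only bipyridyl rescues expressing cells, we will verify that GPX4 degradation continues in its presence. Since it binds other metals too, we will corroborate ferroptosis with the lipid antioxidant ferrostatin-1 at 3–5 µM, trying addition before light.
7. If neither chelator rescues, ferrostatin-1 and an illuminated construct without the degradation tag will be used to investigate other death pathways and light toxicity.

A collaborator asks, "Can we be certain bipyridyl will work in kidney cells?"

No. Its success in HeLa cells does not guarantee that, which is why both chelators are on the plate. We will retain deferoxamine if it protects the expressing cells, and adopt bipyridyl if it alone protects them and passes step 6.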